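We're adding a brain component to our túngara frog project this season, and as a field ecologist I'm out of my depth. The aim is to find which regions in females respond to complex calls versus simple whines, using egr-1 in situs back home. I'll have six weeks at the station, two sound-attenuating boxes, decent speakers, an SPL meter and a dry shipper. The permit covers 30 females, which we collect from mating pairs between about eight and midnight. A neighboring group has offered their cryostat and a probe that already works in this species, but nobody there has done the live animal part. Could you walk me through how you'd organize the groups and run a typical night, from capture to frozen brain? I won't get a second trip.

Use three groups of nine: whine, whine plus chucks, and silence, leaving three females for rehearsal and losses. Build both stimuli from the same whines, ideally from several males, so only the chucks differ. Rotate treatments across boxes, nights and run order. Two to four females a night leaves plenty of slack for dry spells.

A typical night would go like this:

- Collect pairs, note capture time and keep them together somewhere quiet.
- Remove the male and place the female in a moist, acoustically transparent enclosure inside the dark box. Give her a fixed two to three hours of silence so chorus-induced egr-1 can decline.
- Play one call every two seconds for 30 minutes, with the whine at 82 dB SPL at her position. Calibrate on the whine alone, so adding chucks doesn't change its level. Controls get the same time with the speaker powered but silent.
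- Euthanize immediately by your approved rapid method, since the mRNA peaks at around 30 minutes. Keep handling time short and consistent.
- Open the skull, embed the trimmed head in OCT and freeze within about five to ten minutes, using dry ice if available or a metal block chilled in the shipper. Wrap it, label it in pencil and keep it frozen.

Stagger the boxes by 20 minutes so dissections don't collide. Record movement under infrared if possible, because females may move more to complex calls, which can itself induce egr-1. Expect the difference between call types to be subtler than calls versus silence, so resist adding groups.

Before leaving, practice on any available small frog and have your neighbors section it and check the tissue and RNA quality. Confirm that their protocol takes fresh-frozen tissue, and that playback doesn't leak between boxes.

Your biggest risk is the shipper, as many hold for only two or three weeks, less with nightly opening. Arrange nitrogen refills and export paperwork now, and weigh it regularly to track what's left.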